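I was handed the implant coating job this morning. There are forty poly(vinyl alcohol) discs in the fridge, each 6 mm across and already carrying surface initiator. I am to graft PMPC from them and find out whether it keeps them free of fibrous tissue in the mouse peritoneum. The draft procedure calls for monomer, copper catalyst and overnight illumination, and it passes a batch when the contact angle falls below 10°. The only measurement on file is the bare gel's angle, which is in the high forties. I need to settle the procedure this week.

Nothing in that draft limits chain growth, and its pass criterion would reward the very batch I should fear. With initiator only on the surface, I could get a micrometre layer that wets beautifully but is much rougher than the starting gel. That could scar far worse than my controls.

My main change will therefore be to add free initiator. The degree of polymerization is about conversion × [monomer]/[free initiator], and I want roughly ten. Using 500 mM monomer and 50 mM 2-hydroxyethyl 2-bromoisobutyrate gets me there if conversion is high.

I will make that up in water with 10 mM NaBr and a 1:4 mixture of CuBr₂ and tris(2-pyridylmethyl)amine. The 50 mM catalyst level given for this chemistry seems very high for an implant, so I will pilot lower levels on spare discs and assay leftover copper. Once the discs are immersed, they get at least 30 minutes of argon sparging, 20 hours at 365 nm and a thorough wash.

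The acceptance rules need rewriting too. I will compare vinyl NMR signals before and after against an internal standard to estimate length, and use surface phosphorus as proof of grafting. I expect the angle to stay in the forties, with no visible layer in electron micrographs of sections. If a drop spreads flat, I will suspect overgrowth.

Most importantly, I must book the optical profilometer and scan treated and untreated discs identically. A batch passes if it is no rougher than bare, ideally near 1.5 µm RMS. A severalfold increase means a fresh batch with more free initiator.

Only then will I implant, scoring how often capsules form, how thick they are and their collagen per area alongside bare discs. A protein adsorption assay cannot stand in for that. I should also avoid overclaiming: roughness is the probable culprit, the evidence is narrow, and a thick coating that stayed smooth might work too.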